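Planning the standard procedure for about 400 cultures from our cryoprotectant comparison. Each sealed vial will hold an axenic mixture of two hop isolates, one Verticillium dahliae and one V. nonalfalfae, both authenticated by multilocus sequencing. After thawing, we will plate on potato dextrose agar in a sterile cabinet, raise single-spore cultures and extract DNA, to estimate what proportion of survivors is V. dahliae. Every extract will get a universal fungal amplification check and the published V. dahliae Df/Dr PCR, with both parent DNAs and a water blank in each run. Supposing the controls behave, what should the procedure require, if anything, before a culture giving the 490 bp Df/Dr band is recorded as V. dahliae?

Df/Dr was designed to pick out V. dahliae from its relatives by differences in the ribosomal ITS region. A band identifies the species as long as nothing else in the sample carries that target. The awkward relative is the hybrid V. longisporum, one lineage of which has a V. dahliae type of ITS. That would matter for unknown field isolates, especially from brassicas, but these sealed vials contain two sequenced isolates and are plated aseptically, so it has no realistic way in.

I therefore only need the primers to separate these two parents, and every run tests exactly that. Cross-amplification under permissive cycling conditions would show in the V. nonalfalfae lane, and contaminated reagents would show in the blank. The universal amplification keeps failed extracts from being counted as the other species and distorting the proportion.

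Could a culture contain both genomes? A mixed colony would give the band and hide its V. nonalfalfae component, but single-sporing already deals with that, since the conidia are normally single cells with one nucleus. A new hybrid would need fusion between species followed by stable retention of both genomes. I see no reason for freezing and thawing to produce that at a frequency that could shift an estimate from 400 cultures. Nor should storage alter the primer sites across a multicopy target.

The two species might recover differently from freezing, but that affects how many cultures of each I obtain, without changing what a band means. Sequencing the positives or adding a second species assay would only repeat a distinction that the parent controls have already demonstrated.

Require nothing further. With the controls behaving, record each single-spore culture giving the 490 bp Df/Dr band as V. dahliae. I am confident in that reading for this closed mixture of two authenticated isolates.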